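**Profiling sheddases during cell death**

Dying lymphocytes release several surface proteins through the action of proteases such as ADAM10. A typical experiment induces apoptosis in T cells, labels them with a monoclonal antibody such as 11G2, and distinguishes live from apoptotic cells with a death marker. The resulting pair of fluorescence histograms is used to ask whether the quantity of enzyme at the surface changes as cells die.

Clone 11G2 cannot settle this question alone. Expect it to lose most of its staining on apoptotic T cells, even as shedding by ADAM10 intensifies. Indirect evidence suggests that surface phosphatidylserine brings the epitope too near the bilayer for binding, which no background correction can repair.

Measure an extracellular tag or second epitope alongside it, first verifying that readout with surface biotinylation and knockout controls. For each reagent, subtract background and divide the intact apoptotic population's signal by the live population's. Shared declines support depletion, whereas a much steeper 11G2 decline supports concealment.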